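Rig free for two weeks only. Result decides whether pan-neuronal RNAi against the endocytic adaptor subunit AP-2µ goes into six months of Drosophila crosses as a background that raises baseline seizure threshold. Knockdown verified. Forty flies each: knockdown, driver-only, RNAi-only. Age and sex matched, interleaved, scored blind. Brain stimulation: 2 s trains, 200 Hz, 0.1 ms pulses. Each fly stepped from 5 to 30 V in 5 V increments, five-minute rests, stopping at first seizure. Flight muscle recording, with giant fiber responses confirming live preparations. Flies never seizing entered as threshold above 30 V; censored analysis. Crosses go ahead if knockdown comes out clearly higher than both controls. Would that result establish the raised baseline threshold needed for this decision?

The decision requires that a rested brain be harder to drive into seizure. The assay records the voltage at which seizure activity first reaches a flight muscle, after all the lower steps have been delivered. Both parental controls, matching, interleaving and blinding address background and scoring bias, and censoring properly handles flies that never seize, provided their silence means no seizure occurred.

That condition is doubtful for this target. AP-2 supports synaptic vesicle recycling, and pan-neuronal knockdown includes the motor neurons that report the seizure. Each train delivers 400 pulses in two seconds, the kind of load under which impaired recycling should cause transmission to fail. The brain could then seize while the muscle stays quiet, and the fly would be scored as resistant. Giant fiber responses do not exclude this, because a synapse can pass isolated test pulses yet fail during sustained firing. Their loss just after a train would also be ambiguous, since both seizures and vesicle depletion can cause it.

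The staircase adds a related risk. A fly tested at 25 V has already received 1,600 pulses. Five minutes may restore control synapses, but nothing stated shows that it restores high-frequency transmission in the knockdown. Earlier trains could therefore raise its threshold during the test. Neither control shares the recycling defect, so neither would expose this.

Reduced transmission might truly protect against seizures. However, both alternatives predict the same clearly higher threshold, and forty flies per group would only measure such a bias more precisely. The proposed result would therefore not establish a raised baseline.

The two weeks should go to the same three genotypes with two changes. Give each fly a single train at a randomly assigned voltage, estimating threshold from the fraction seizing, and score seizures from a brain field potential recorded alongside the muscle. Start the crosses only if previously unstimulated knockdown flies need a higher voltage than both controls to produce a seizure in the brain.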